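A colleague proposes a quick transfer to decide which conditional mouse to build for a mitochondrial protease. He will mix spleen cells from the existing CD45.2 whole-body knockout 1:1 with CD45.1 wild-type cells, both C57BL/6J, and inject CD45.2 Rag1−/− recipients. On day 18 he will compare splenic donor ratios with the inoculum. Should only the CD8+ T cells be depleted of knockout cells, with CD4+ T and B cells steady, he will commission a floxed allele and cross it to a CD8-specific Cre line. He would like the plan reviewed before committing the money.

The result that would trigger his order also appears with no mutation. When wild-type splenocytes of these two strains share a CD45.2 Rag1−/− host, CD45.1 CD8+ cells outnumber CD45.2 ones severalfold in the spleen by day 18, in either sex. CD4+ T and B cells remain even, so they cannot serve as internal controls. The essential change is a wild-type versus wild-type group.

1. Check the stocks. Inject 2–8 million wild-type spleen cells, mixed 1:1 from the two strains, intravenously into each of four or five sex-matched hosts.
2. Measure both markers on CD8+ T, CD4+ T and B cells by flow cytometry, in the inoculum and in day 18 spleens. Omit other lineages, which include the host's own CD45.2 cells.
3. For each recipient and lineage, calculate L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)]. Zero is no shift, and −1 is a twofold CD45.2 shortfall.
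4. If L stays close to zero in a repeat, his comparison with the inoculum can stand. Otherwise, put a wild-type group in every knockout experiment, preferably from the knockout's littermates, matching competitor cells, hosts, sex, dose and harvest day. A stored correction won't work, because the bias varies from around twofold to an order of magnitude.
5. As a first correction, try the knockout group's mean L minus the wild-type group's. This is right only to the extent that gene and background effects multiply.
6. If a deficit remains, seek confirmation by swapping the donor markers and seeing whether the corrected loss stays with the knockout.
7. If the case for the new mouse rests on impaired expansion, count cells and measure division and death, since ratios cannot separate the two.

He should hold the order for now, and commission the CD8-specific model only if knockout CD8+ cells do reproducibly worse than the matched wild-type baseline.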